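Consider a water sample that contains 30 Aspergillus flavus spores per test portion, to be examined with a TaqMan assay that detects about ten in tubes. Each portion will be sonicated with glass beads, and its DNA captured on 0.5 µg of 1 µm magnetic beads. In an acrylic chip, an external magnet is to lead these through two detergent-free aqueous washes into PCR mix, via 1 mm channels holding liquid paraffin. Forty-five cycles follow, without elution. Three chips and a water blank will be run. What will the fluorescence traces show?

Suppose all three chips read negative while the blank stays properly flat. The blank tests only for contamination, and the ten-spore limit was established in tubes, so neither shows whether DNA reaches the chip's PCR chamber. Thirty spores give about a threefold margin, which would tolerate a few stray beads but not a loss much above two thirds. The step to examine is therefore the passage from water into paraffin, which must happen three times.

Hydrophilic beads cross as a cluster wrapped in water, and the magnet must overcome the interfacial tension holding that droplet back. As a rough estimate, 0.5 µg of beads packs into half a nanolitre, a cluster about 50 µm in radius. Without detergent, the water-paraffin tension is around 50 mN/m. Multiplying by the cluster's circumference gives a restraining force of about 15 µN.

Typical beads saturate at roughly 25 A·m²/kg. In a gradient of 50 to 200 T/m, plausible for a small permanent magnet outside the chip, this mass experiences only about 0.6 to 2.5 µN. The pull is about tenfold too weak. Any surfactant in the binding mixture might ease the first crossing, but it would not rescue the exits from the clean washes. The likely loss is thus nearly the whole cluster, pinned at an interface while the magnet moves on.

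All three sample traces will most likely remain at baseline through 45 cycles, like the blank, giving a false negative. Magnetic force grows with bead mass while the restraint grows only with its cube root, so the remedy is tens of micrograms of beads, a PCR-compatible surfactant such as dilute Tween 20, or both. The larger load needs checking for inhibition and optical interference, and may require elution. Transfer should be watched under a microscope, and a known positive carried through the whole chip alongside a tube-processed portion.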